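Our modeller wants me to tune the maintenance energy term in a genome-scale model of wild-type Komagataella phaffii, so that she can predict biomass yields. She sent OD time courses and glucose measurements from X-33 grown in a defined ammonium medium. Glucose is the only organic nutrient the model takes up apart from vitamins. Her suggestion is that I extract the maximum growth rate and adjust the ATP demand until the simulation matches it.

That fit would charge any slowness to ATP demand, including slowness with another cause. X-33 is sold as wild type, yet its His4 is damaged by a C557G change, and it grows sluggishly without histidine. The model assumes a healthy pathway, so I could inflate maintenance and distort her yield predictions.

For a wild-type model, I really need data from Y-11430 (CBS7435). Supplementing X-33 would not undo the 70-plus other mutations that came through GS115.

If she prefers an X-33 model, I still need new curves and glucose measurements, with histidine present from the preculture onward. I will begin with 40 mg/L for 5 g/L glucose and include replicates without it and at double strength. From hourly samples I will fit the exponential slope of ln(OD), accepting the dose when doubling no longer increases that slope. I know of no reliable factor for correcting the old data.

Then I will open histidine uptake in the model, capped at measured consumption or at µ times roughly 10–15 mg per gram of dry weight. Only then will I fit maintenance, noting the strain and supplement.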